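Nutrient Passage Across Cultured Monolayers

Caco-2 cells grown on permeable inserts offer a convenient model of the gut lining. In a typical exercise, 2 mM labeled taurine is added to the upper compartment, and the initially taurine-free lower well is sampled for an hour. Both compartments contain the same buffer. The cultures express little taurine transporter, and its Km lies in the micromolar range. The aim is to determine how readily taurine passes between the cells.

Flux across a monolayer is the sum of diffusion and carrier transport, and saturation only stops the carrier's contribution from growing. At donor concentration C, absorptive flux is Jab = Vmax·C/(Km + C) + P·C. In a tight monolayer P is small, so even a sparse carrier may supply much of the total at 2 mM.

Prepare sister inserts with 2 mM labeled taurine below and none above. For each direction, calculate flux from the amount received per unit area and time, allowing for the different compartment volumes. Inserts are unclamped, so check that the transepithelial voltage is negligible.

Compare Jab with the reverse flux, Jba. A ratio with a narrow confidence interval around one supports passive passage. If Jab is greater, estimate active flux as Jab − Jba and use P ≈ Jba/C. The customary Jab/C would overstate P by the factor Jab/Jba.

Secretion or leaks at the rim can inflate Jba too. The active share must be measured for each culture system, and assigning it to a particular transporter requires inhibition or knockout.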